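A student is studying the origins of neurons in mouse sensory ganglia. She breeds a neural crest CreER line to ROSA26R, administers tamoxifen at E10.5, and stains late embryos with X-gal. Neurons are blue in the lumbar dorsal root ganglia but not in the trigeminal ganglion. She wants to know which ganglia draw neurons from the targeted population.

**Can she exclude the trigeminal ganglion?** No. Failed recombination or absent reporter expression also leaves neurons unstained.

**What comes first?** She should check Cre efficiency and try earlier pulses. Properly driven, ROSA26R marks most adult forebrain neurons.

**What if absence is crucial?** She should compare Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which skips progenitors, under matched conditions, looking for additional neurons. ROSA26R seemingly misses some in Fgf8-CreER and Fgf17-CreER forebrains, even prenatally. That evidence is qualitative and unexplained, and laboratories differ, so her ganglia need their own test.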